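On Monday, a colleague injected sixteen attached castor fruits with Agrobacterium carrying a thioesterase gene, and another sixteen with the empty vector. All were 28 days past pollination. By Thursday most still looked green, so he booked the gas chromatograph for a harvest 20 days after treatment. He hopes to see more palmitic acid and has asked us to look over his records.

Thursday's green fruits say little about the harvest. Abortion accumulates, and seeds treated at 20–30 days are nearly all gone 20 days later. He should prepare a replacement batch now and inject it at roughly 40 days after pollination, when seeds withstand the needle better and oil synthesis is at its height.

A dilute inoculum and a second puncture to let pressure escape are sensible, but he must still allow for 50–60% loss. To finish with sixteen fruits per group, he should inject at least forty, adding more to cover failed expression.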